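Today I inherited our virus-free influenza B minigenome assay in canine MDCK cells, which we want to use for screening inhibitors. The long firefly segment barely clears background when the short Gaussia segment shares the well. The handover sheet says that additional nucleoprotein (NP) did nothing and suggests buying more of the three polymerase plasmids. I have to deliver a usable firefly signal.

I cannot dismiss NP, since it may become inadequate once polymerase increases. Polymerase alone could lower firefly while making the normalised ratio look healthier. I don't know whether that holds in this system, so I will compare baseline, more NP, more polymerase and both raised proportionally, at equal total DNA, with reporters apart and combined. My deciding number will be raw firefly in combined wells divided by its baseline value. Unless that reproducibly exceeds one, I have rescued nothing, however much the ratio improves.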